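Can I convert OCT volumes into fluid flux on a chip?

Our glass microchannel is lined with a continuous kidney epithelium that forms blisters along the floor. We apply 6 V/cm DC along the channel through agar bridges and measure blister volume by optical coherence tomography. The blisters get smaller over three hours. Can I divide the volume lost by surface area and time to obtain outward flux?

Not yet, because even the sign may be wrong. Your blisters belong to a sheet that can crawl in a DC field. That movement can empty them, probably through rim failure, while transport runs inward. OCT volumes are as vulnerable to this as confocal ones.

Stall the sheet by partially inhibiting PI3K. Titrate LY294002 in your chip at 6 V/cm, starting around 25 µM and aiming for zero velocity along the channel. Too much reverses migration. Remove silicone masks, which can soak up drug, then pretreat for one hour and perfuse that dose throughout. Avoid blebbistatin, which relaxes the wall and exaggerates swelling.

Add phase-contrast movies to verify stillness around each blister. Run powered and unpowered chips, each with and without drug. Use unpowered motion to fix a common speed limit before viewing volumes, and report blisters above it separately. For the rest, compare volume relative to baseline against unpowered, drug-treated chips.

The evidence covers only one line and one inhibitor, so claim direction only. Plot volume change against local speed to check whether slower surroundings bring inflation.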